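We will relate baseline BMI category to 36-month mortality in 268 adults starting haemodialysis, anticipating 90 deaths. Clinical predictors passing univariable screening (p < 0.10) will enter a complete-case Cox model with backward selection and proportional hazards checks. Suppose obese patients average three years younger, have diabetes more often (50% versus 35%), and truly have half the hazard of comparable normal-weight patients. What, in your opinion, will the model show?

BMI, age and diabetes are related, so could the model struggle to separate them? That would require strong correlation. Three years is roughly a fifth of a typical dialysis cohort's age standard deviation, and 50% versus 35% leaves plenty of patients with and without diabetes in both groups. These imply correlations of roughly 0.1–0.15, inflating standard errors by only a few percent. Collinearity is negligible.

The imbalances also pull in opposite directions. Youth favours the obese group and diabetes disadvantages it, each by roughly 10%, so the crude association should be near the true one and BMI will probably survive screening and selection.

Precision depends mainly on the deaths. Assuming roughly 15 among obese and 40 among normal-weight patients, with little missing data, an estimate of 0.5 would have a 95% interval of about 0.3–0.9, so significance is more likely than not but is not assured.

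The model should show obesity independently associated with lower mortality, with an adjusted hazard ratio around 0.5, while age and probably diabetes predict higher mortality.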